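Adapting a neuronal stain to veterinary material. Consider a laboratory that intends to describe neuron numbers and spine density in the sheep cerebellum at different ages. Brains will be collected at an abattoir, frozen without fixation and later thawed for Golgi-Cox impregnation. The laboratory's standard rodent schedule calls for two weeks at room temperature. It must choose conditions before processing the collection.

Impregnation temperature should be tested first, since a few long dendrites are no proof of adequate staining. In human cerebellum frozen unfixed, a month near 0 °C reveals about four times as many neurons as a month at room temperature, at some cost in visible dendritic length. This advantage is not established for sheep, or against a fortnight's incubation.

Take several pairs of neighbouring 3 mm slabs from a single animal. Process one member of each by the standard schedule. Immerse the other in the toxic mixture of 1% potassium dichromate, 1% potassium chromate and 1% mercuric chloride, and keep it in an unlit ice-water bath for 30 days, with changes on days 1, 8, 15, 22 and 28. An observer unaware of the treatment then assesses neuron number, spine density and reach at equal depths. The outcome identifies the better protocol without explaining the difference.

Poor staining under both conditions calls for a review of tissue quality and reagents. Adopt the cold schedule if it reveals clearly more with adequate reach, and otherwise retain a standard schedule that stains well.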